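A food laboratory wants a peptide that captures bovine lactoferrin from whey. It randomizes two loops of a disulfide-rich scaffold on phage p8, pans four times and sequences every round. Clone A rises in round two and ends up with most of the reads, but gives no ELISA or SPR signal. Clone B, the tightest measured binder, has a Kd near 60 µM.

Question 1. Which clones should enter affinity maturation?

Advance A alongside B, recording A as provisional, with binding unconfirmed. Repeated multivalent selection can enrich binding too weak for either assay, so demanding a positive signal could discard the parent with most room to improve.

Question 2. How can A be checked without a Kd?

Titrate its phage to find a usable signal, then add peptide B. Inhibition suggests overlapping sites, while its absence leaves another site possible. Next, replace each non-cysteine position singly with NNK, pan the pool twice and sequence it. Residue preferences in unrandomized loops suggest extra contacts. Drop A if recovery and preferences are the same without lactoferrin. This control matters because evidence for such rescues is thin, and A might simply grow fast.

Question 3. How should A be improved?

Fully randomize each untouched loop in its own library, holding the original binding loops fixed. Stay on p8, since monovalent display can lose weak binders. Move about ten improved clones to p3, mature those exceeding twice ELISA background, and confirm several folded synthetic descendants by SPR.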